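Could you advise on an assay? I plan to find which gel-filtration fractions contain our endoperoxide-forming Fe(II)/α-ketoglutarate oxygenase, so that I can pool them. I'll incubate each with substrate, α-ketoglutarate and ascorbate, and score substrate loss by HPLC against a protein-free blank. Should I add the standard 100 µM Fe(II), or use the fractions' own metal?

You would be making a sensitive compound amid excess catalyst, which can carry it on to something else. With endoperoxides, free Fe(II) probably breaks the O–O bond and produces an isomer that mass alone can't distinguish. Anyone identifying the product should therefore start with copurified iron only.

That rearrangement may well occur in your tubes, but it can only mislead a measurement that depends on the product's identity. You are scoring disappearance of substrate, and a molecule is equally gone whichever isomer it ends up as. Add the 100 µM Fe(II) to every tube, including the blank, which also helps you detect enzyme that has shed its metal. Then pool the fractions that consume substrate.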